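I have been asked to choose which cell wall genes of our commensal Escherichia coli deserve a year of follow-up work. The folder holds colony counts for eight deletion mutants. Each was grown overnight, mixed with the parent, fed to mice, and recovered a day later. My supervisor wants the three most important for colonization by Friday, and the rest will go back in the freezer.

I could sort by competitive index, but can I trust the bottom of that list? Every dose was in stationary phase, when some wall mutants regain a normal shape. They may get past bile before dividing again, so I cannot count on growth in the mouse to expose them. A deficit of tens of times could pass for less than twofold, and I would shelve our best candidate.

First I will image everything, growing and stationary, in the dosing medium. Mutants whose shape changes get retested first. Each needs two competitions against the parent, one with both strains exponential and one with both stationary, at equal viable doses checked by plating. For each mouse I will divide the recovered mutant-to-parent ratio by that of its own inoculum, then compare the logs between groups.

The evidence for such masking is narrow, so the order may hold. Only the retest will tell me. Friday's ranking will be labeled "stationary-phase inocula only," and I will mark no gene as dispensable.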